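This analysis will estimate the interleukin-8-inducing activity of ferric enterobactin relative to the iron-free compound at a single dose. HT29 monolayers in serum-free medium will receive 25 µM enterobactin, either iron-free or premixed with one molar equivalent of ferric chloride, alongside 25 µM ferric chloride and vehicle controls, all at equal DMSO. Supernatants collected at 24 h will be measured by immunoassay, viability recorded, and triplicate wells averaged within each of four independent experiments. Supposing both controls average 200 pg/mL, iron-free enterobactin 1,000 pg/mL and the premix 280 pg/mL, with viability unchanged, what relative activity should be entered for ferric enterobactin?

Enterobactin wraps three catechol groups around one ferric ion, filling all six coordination sites with exceptionally high affinity. The iron-free compound can therefore withdraw iron from cells, whereas the 1:1 complex has no capacity left to do so.

Could a single equivalent of ferric chloride leave enough free ligand to blur the comparison? At this affinity, binding in the premix is essentially complete, so any excess ligand would come mainly from weighing or pipetting error. A mismatch of a few percent would leave roughly 1 µM free, against 25 µM in the iron-free arm. That might contribute a little to the remaining signal, but substantial underloading is hard to reconcile with a response that has fallen almost to baseline. One equivalent is adequate here.

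Ferric chloride alone matches vehicle, so 200 pg/mL is the baseline for both forms, and unchanged viability argues against cell loss explaining the difference. Iron-free enterobactin induces 1,000 − 200 = 800 pg/mL, and the premix induces 280 − 200 = 80 pg/mL, giving 80/800 = 0.10. The same ratio will be calculated within each of the four experiments to obtain a confidence interval, which will indicate whether the small residual response is distinguishable from zero.

Enter ferric enterobactin as having 10% of the interleukin-8-inducing activity of the iron-free compound at 25 µM and 24 h.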